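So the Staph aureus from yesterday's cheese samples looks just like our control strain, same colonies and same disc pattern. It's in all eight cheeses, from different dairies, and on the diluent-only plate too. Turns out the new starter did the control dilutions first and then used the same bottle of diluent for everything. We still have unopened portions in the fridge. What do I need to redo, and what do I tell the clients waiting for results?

The control strain almost certainly contaminated the diluent, so all eight results are invalid.

1. Discard the bottle and suspensions, disinfect the bench and pipettes, and keep the isolates in case typing is needed.
2. Retest the unopened portions today with fresh diluent and media, including a blank. Handle the control last, with its own diluent.
3. Repeat any other tests that used that bottle.
4. Log the nonconformance, withdraw anything already reported, and retrain the starter.

Tell clients today: "A laboratory quality control failure invalidated your test, so it tells us nothing about your cheese. We are retesting an unopened portion and expect results by [date]. Please keep any product awaiting clearance on hold."

Allow about three days, including confirmation. If the new blank is clean, treat any positives as real.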